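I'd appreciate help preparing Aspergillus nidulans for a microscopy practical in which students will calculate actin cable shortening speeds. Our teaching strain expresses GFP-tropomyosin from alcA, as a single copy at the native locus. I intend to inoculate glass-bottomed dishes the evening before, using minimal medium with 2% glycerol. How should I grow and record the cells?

Your planned medium is right. Glycerol becomes a concern with ectopically integrated alcA-driven Lifeact, where surplus probe can make cables about six times slower and threonine with trace glucose is used to lower expression. You have one copy of GFP-tropomyosin at the native locus, so glycerol gives the same level as the native promoter. Grow the dishes overnight at 28°C on 2% glycerol. Then have the students capture a frame every 100–200 ms for 30–60 s and, for each cable in focus, divide the length lost by the time taken.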